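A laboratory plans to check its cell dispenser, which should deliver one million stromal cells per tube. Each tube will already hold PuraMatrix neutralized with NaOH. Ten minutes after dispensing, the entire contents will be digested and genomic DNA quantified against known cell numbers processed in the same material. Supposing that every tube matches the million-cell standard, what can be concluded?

Model answer: The carrier is made to assemble ahead of use, which can injure cells and probably prevents a cohesive layer from forming afterwards. Neutralized PuraMatrix does clump and increase stromal cell death, and even after sonication it is lost from a beating heart. Cardiac coats are therefore made without base.

These effects mislead only when the answer depends on cells being alive or staying on tissue. Here nothing leaves the tube, and a cell that died minutes ago still contributes its DNA. Any effect of the gel on extraction is shared by the standards.

The ordinary reading stands. The dispenser delivers about one million cells per tube, and the check can run as written.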